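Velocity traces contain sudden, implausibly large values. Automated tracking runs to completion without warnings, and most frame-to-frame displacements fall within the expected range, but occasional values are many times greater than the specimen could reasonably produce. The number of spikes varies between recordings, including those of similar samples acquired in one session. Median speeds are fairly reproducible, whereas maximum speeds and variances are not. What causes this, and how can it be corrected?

The likeliest cause is incorrect linking: the tracker briefly jumps to a neighbour, debris or a reflection. It gives no warning because it has found a match, and a few such jumps inflate maxima and variances while barely moving the median.

To check, overlay the tracks on the video around the ten largest spikes. A jump out and back, giving two consecutive spikes, suggests a false detection, so tighten the size and intensity thresholds or mask reflections. A jump that stays on another object is an identity swap. For both, retrack with the maximum linking distance set to about 1.5 times the largest plausible movement per frame.

If the marker stays on the right specimen, look for missed detections or dropped frames, and divide displacement by the actual elapsed time. If the stationary background jumps too, the camera or stage moved, and the frames need registering.

Where retracking isn't possible, remove positions implying impossible speeds, split tracks at swaps, and recalculate velocities. Do this before any smoothing, which would only spread the errors. Apply one rule to all recordings and report the fraction removed. The 95th percentile is a steadier measure of high speed than the maximum, and a short stretch tracked by hand will confirm that real bursts survive the cleaning.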